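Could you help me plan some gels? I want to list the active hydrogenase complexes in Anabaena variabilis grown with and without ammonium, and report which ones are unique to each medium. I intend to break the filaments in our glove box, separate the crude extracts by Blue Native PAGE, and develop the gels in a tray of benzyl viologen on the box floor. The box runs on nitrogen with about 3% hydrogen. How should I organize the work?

Calling a complex unique to one medium means calling it absent from the other, so test the staining gas first. In anoxic Synechocystis extracts, a prominent Hox band near 210 kDa stains under pure hydrogen but is missing with benzyl viologen under chamber gas, probably because hydrogen is too scarce. Your enzymes may behave differently, but a similar gap would leave a major form off your list.

1. Keep the extracts and gels anoxic, and run with 1 mM DTT. In Synechocystis, half an hour of shaking in air removes that band even from a pure hydrogen stain.

2. Load equal amounts of both extracts in three repeated sets of lanes, each with markers. Cut the sets apart after the run.

3. Stain the first in 1 mM methyl viologen under 100% H2, in a sealed vessel flushed at a safely vented station. This combination shows the major Synechocystis forms, so copy it before changing either part.

4. Stain the second in 1 mM benzyl viologen under 100% H2. In Synechocystis, this shows several faint bands as well.

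5. Stain the third in 1 mM benzyl viologen under your box gas. Photograph both benzyl viologen pieces after the same staining time, so that they differ only in gas.

6. Leave the third piece longer and photograph it again. Then move it to 100% H2 and take a final picture.

If the benzyl viologen patterns match, box gas suffices for that extract and dye. Bands that catch up during the wait were merely slow. Bands that appear only after transfer were there all along and needed the richer gas. An expected band missing under both gases needs another explanation.

Build your list from the two pure hydrogen stains, and report a form as undetected in one medium only when both fail to show it.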